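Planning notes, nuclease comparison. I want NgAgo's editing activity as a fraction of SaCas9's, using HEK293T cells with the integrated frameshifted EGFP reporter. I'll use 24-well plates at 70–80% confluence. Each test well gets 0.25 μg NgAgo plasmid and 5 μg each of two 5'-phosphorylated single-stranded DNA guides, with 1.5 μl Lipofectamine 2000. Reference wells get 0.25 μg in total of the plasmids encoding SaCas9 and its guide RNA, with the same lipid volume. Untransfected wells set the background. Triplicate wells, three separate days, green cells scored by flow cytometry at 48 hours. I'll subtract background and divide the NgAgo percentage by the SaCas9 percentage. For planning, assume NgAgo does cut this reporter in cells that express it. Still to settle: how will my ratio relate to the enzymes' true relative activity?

Lipofectamine delivers DNA by forming positively charged complexes, typically at 2–3 μl per μg, and oligonucleotides consume that capacity too. Reference wells get 6 μl per μg. NgAgo wells contain 10.25 μg DNA, giving about 0.15 μl per μg, roughly fortyfold less. The guides will swamp the lipid, so far fewer cells should receive the NgAgo plasmid. Replication and background subtraction cannot correct this.

My ratio will therefore underestimate NgAgo's relative activity, possibly reading near zero despite real cutting. I should reduce the guides to keep total DNA around 0.5 μg, match DNA and lipid between arms, include a red transfection marker, and compare green percentages among red cells.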